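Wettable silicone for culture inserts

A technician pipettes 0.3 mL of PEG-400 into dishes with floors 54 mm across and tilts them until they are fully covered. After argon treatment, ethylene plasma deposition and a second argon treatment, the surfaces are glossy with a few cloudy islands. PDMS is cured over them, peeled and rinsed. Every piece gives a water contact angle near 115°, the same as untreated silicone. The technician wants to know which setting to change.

Correct the liquid depth before touching the reactor. This volume makes a layer about 130 μm deep, whereas transfer requires about 20–30 μm. Beyond roughly 50 μm, the plasma skin remains incomplete or is lost during casting. Its wrinkles probably need to rest on the floor to bear the silicone, although such contact has not been observed directly.

1. Activate an empty dish with Ar/O2 plasma and weigh it.
2. Flood the floor with about 2.3 g of PEG.
3. Drain it under vacuum for 60 minutes, with the opening facing downward at about 35°.
4. Reweigh it. Depth in micrometres equals 10,000 × m/(1.123 × A), where m is the retained mass in grams and A is the floor area in cm². For these 22.9 cm² floors, aim for about 50–78 mg. PEG on the walls makes the estimate too high.
5. Adjust the draining time until the mass is right, then run the plasma.

Cast only on a closed, matte skin. The rinsed silicone should read about 20° or less at several spots.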